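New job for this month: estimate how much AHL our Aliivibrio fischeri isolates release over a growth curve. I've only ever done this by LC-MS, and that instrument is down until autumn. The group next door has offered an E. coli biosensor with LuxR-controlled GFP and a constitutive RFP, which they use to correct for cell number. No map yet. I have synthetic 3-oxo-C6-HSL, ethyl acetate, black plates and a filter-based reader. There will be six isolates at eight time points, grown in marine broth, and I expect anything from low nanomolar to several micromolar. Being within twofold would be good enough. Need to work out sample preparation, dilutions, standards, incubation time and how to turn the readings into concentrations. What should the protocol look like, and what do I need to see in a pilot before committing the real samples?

I'll assay diluted ethyl acetate extracts against standards on every plate, reporting 3-oxo-C6-HSL equivalents because the isolates' other AHLs can activate or compete for LuxR. First I need the sensor's antibiotic, confirmation that it lacks luxI, and suitable filters (roughly 485/520 nm for GFP and 580/620 for RFP).

At each time point, I'll record OD, spin down 1 mL, and extract 500 µL of supernatant twice with equal volumes of ethyl acetate containing 0.01% acetic acid. This needs doing promptly, since AHL hydrolyses in alkaline broth. Dried extracts go at −20 °C, then into 500 µL of assay medium on the day.

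I'll grow the sensor in supplemented M9, dilute it to OD 0.1, and mix 100 µL with 100 µL of extract, neat or diluted 10, 100 or 1,000-fold, in duplicate. Each plate gets threefold standards from about 0.05 to 1,000 nM final, zero-AHL wells and medium blanks, all solvent-matched. That makes about six plates. I'll start with four hours shaking at 30 °C, then read GFP, RFP and OD.

After subtracting blanks, I'll fit GFP/RFP to a four-parameter logistic, interpolate wells between about 20 and 80% of the response, and multiply by the dilution, including the twofold in the well.

The pilot needs one isolate sampled early and late, plus broth spiked at 5 nM, 100 nM and 5 µM, read hourly for six hours. I want 5 nM clearly above background, recovery around 70 to 130%, and agreement within twofold between dilutions and days. A spike into real extract should also read correctly, to exclude inhibition. RFP per OD must stay flat across AHL doses, or I'll use GFP per OD instead. I'll ask which promoter drives RFP, since LuxR with AHL can repress a few nominally constitutive ones, including J23101.

If sensitivity is short, I'll extract more and concentrate tenfold. If recovery is poor, I'll extract the standards from broth too. If filtered supernatant matches the extracts, I can skip extraction and use broth-matched standards. Either way, I'll freeze spare extracts for LC-MS in autumn.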